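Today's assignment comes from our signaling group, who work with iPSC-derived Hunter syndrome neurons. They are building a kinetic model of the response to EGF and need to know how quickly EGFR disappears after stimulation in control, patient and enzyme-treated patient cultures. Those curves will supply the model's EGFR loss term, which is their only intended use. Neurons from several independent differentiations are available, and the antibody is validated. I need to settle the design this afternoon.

An EGFR assay in storage disease neurons makes me check what the result will be taken to mean. Such cells can degrade EGFR normally while failing to degrade a lipid-raft receptor such as CAR, the coxsackievirus and adenovirus receptor. That causes trouble when EGFR stands in for receptor degradation generally, or for the overall benefit of enzyme.

Here the curves feed an EGFR term in an EGF signaling model. The receptor I measure is the very one they need to know about, and no CAR result could change that term. The standard assay is right.

1. I will plate control, patient and enzyme-treated patient neurons at matched density, with one well per harvest from each differentiation.
2. I will bind EGF at 200 ng/mL for 15 minutes at 4°C, then switch to ligand-free medium at 37°C so that uptake starts together.
3. I will pilot harvests at 0, 0.5, 4 and 24 hours in control neurons. These starting conditions come from progenitors, so I will adjust them until loss is clear, adding harvests where the curve falls fastest.
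4. I will run all three groups on the final schedule and immunoblot for EGFR and actin, keeping both signals within the linear range.
5. I will calculate percent remaining as 100 × (EGFR/actin at time t) ÷ (EGFR/actin at baseline).
6. I will stain for EGFR and LAMP1 to check lysosomal delivery and include a lysosomal inhibitor control. If loss is slow, surface labeling will help separate poor uptake from poor digestion.
7. I will compare the curves using independent differentiations as replicates and hand them over with their uncertainty.

If the curves overlap, I will report that neither disease nor enzyme detectably changed EGFR loss in these neurons. That gives the modelers what they asked for.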